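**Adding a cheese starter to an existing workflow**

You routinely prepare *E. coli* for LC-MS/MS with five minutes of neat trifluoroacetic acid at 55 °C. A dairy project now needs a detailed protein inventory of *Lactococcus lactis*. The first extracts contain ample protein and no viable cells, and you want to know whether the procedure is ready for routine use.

Only peptide identifications from *Lactococcus* itself can settle this. Killing and yield can look just as reassuring in *Staphylococcus aureus*, where the same treatment may reach only a third of bead-beating's peptide count. That does not predict how your starter will behave, because even Gram-positive species differ.

Make triplicate acid and bead-beaten lysates from one culture. Digest them, match the peptide loads and instrument settings, and turn off match-between-runs to keep losses visible. Adopt acid if it identifies about as many fully cleaved peptides. Otherwise, use the bead-beater.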